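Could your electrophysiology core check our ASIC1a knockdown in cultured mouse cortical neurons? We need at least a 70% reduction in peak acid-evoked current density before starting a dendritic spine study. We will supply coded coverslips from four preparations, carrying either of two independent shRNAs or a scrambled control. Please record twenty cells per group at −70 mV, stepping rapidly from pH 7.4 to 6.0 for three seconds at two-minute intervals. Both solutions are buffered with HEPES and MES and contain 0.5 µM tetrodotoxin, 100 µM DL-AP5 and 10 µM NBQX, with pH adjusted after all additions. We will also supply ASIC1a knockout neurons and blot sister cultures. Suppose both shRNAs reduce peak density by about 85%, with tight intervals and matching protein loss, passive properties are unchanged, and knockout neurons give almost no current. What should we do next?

An 85% reduction with tight intervals clears the 70% requirement comfortably, provided that the current being measured belongs to ASIC1a. Its near absence in knockout neurons establishes that dependence under these very recording conditions. Other proton-sensitive conductances, or an artefact of switching solutions, can contribute little to the peak.

Could the solutions exaggerate the difference? Tetrodotoxin, AP5 and NBQX suppress firing and glutamatergic currents, and they are present at the same concentrations on both sides of the step and in every group. AP5 is acidic, which could matter for a channel that desensitises with a small fall in resting pH, but the pH is set after all additions. HEPES and MES together cover the range used. Any modest effect of these compounds on gating would be shared by the scrambled control and could not explain the matching loss of protein on the blots.

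ASIC1a responses can run down with repeated stimulation, but two minutes allows ample recovery from ordinary desensitisation, and all groups receive the same protocol. Sick or smaller neurons are also an unlikely explanation, since passive properties are unchanged and the currents are normalised to capacitance. Series resistance error would tend to clip the large control currents most, making the knockdown look weaker than it is. Coding protects against selective choice of cells, and although cells from one preparation are not fully independent, an effect this large across a study of four preparations is unlikely to arise from clustering.

Agreement between two independent hairpins, supported by protein loss, makes an indirect cause of the reduced current remote. These recordings cannot show that every later change in spines is on target, but that is a question for the spine experiment, where agreement between the hairpins will again be informative.

The knockdown meets the stated criterion with high confidence, and further validation would consume cultures without a realistic prospect of changing the decision. The next step is to begin the spine study with both shRNAs and the scrambled control.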